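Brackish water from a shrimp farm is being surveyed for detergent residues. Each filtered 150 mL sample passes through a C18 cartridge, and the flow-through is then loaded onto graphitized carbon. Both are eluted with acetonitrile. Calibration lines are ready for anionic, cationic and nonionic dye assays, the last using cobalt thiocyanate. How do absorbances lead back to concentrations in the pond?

Start with what the cartridges deliver. C18 yields mainly anionics and nonionics, while carbon yields mainly cationics and nonionics. The recovered amount of each class is therefore C₁V₁ + C₂V₂, where C is an extract's concentration and V its redissolved volume.

Calibration assumes that A = A_blank + mC/D, with absorbance A, slope m and dilution D beyond that of the standards. However, the effective slope depends on what else is present. Anionics suppress cationic color, probably by pairing with cationics, and can erase it when in excess. Cationics add color to the nonionic assay. Amounts add when eluates are pooled, but readings do not, so the addition must follow the measurement.

1. Dry each eluate separately and redissolve it in a measured volume of ultrapure water.
2. Run all three assays on both extracts, since separation is incomplete.
3. Using each cartridge's procedural blank, calculate C = D × (A − A_blank)/m.
4. Report (C₁V₁ + C₂V₂)/V_sample for each class.

Some interference can survive, so spike a replicate of each extract with cationic standard. Poor recovery suggests remaining masking.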